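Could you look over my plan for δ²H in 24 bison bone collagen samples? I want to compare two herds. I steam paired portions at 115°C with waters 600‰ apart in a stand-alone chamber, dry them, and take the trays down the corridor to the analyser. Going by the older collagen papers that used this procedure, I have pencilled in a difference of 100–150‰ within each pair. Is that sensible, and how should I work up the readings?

Yes, keep that estimate, which corresponds to 17–25% exchangeable hydrogen. Those figures mislead when carried over to online, evacuated equilibration for two hours at 60°C, which gives nearer 6%. Your treatment is hot and offline, matching your sources, so they remain your best guide.

Neglecting fractionation, divide each pair's difference by 600 to obtain f. Then subtract f times the water's δ²H from the matching reading and divide by (1 − f). Results vary among labs, so try a few pairs first, then run both herds.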